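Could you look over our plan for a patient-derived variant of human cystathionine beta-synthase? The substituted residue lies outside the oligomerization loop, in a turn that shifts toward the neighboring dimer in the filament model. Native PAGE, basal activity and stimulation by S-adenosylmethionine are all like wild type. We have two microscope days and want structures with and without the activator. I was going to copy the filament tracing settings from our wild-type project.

Make free dimers your first picking target. A residue that moves into place on assembly belongs to the interface even when it is outside the main loop, and changing it can leave a grid with hardly any filaments. Your copied settings would then skip the main population.

The normal biochemistry does not protect you. Dimers can catalyze and respond to S-adenosylmethionine without polymerizing. A native gel can expose an obvious shift to dimers, but ordinary oligomer bands do not prove that long filaments will be present in ice.

1. Confirm the residue's role in the filament model, noting whether its turn supports backbone contacts with the next dimer.

2. Before the session, measure unfolding of the variant, wild type and, if you have one, a nonpolymerizing construct. Calculate ΔTm = Tm(variant) − Tm(wild type). Because heat relieves this enzyme's autoinhibition, also preheat aliquots across a temperature range and compare the temperatures giving half activation. Drops of several degrees add to the concern. They are not cutoffs, since a destabilized domain produces them too.

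3. Set the blob diameter from the dimer's dimensions and the box to 1.5–2 times its longest axis. Run a larger pick for tetramers. Apply no helical symmetry.

4. Spend the first hours inspecting micrographs and reference-free classes, and switch tracing on only if you see filaments. If there are none, examine wild type frozen in the same buffer at the same concentration. Mass photometry or a concentration series can help separate weak association from damage on the grid.

5. Treat the activator sample as a new screen. Check first that it stays soluble, since the ligand could encourage short filaments or cause precipitation.

The imaging behind this advice is preliminary, and some interface variants do keep their filaments. Let the first morning's images decide how you use the remaining time.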